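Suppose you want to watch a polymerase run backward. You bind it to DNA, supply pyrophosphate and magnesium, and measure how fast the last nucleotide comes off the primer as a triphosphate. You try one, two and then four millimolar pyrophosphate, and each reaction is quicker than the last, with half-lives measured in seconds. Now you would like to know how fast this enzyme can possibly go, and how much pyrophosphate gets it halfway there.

Solubility says you must stop near five millimolar, leaving you to guess the plateau. But solubility describes equilibrium, and fresh magnesium pyrophosphate takes something like thirty seconds to come out of solution. So put the pyrophosphate in with the enzyme and DNA, having checked that it doesn't bind without metal, and start the clock by adding magnesium. With a six-second half-life, twenty seconds shows you about ninety percent of the reaction. Continue to about twice the apparent Kd, and fit k = kmax[PPi]/(Kd,app + [PPi]).

You may object that all this pyrophosphate ties up magnesium. It does, but ask which step you are timing. If chemistry is far faster than nucleotide release, you can slow it moderately and scarcely notice. The curve can remain hyperbolic with pyrophosphate almost matching total magnesium, where multiplying by calculated metal occupancy could put your prediction severalfold too low.

We know this from just one enzyme under one set of conditions. Time the cloudiness yourself, and retest if pyrophosphate exceeds magnesium or chemistry is limiting. If your reaction is slower than precipitation, the approach fails.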